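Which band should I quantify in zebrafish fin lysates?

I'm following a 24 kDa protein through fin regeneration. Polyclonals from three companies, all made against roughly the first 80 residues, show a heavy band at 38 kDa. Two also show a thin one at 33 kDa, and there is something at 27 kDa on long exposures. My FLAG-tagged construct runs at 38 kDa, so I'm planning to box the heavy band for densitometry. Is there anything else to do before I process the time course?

Best answer: Yes, find out which of the three bands depends on your gene. Your polyclonals saw the same stretch of protein, so they may share a cross-reaction, and an abundant off-target can easily outshine a scarce target. FLAG can also slow a protein more than its mass suggests. Your native protein could well be one of the thin bands.

Here is what I would do.

1. Count your three antibodies as one line of evidence, and get another against the C-terminus. It can have extra bands and still be useful.

2. Transfect cells with tagged construct, untagged construct and empty vector. Run them together and probe for the protein itself. The untagged product is your position marker. Distrust any fin band above a longer, similarly modified tagged version.

3. Look up when the mRNA peaks during regeneration and collect fins then, so your weakest antibody has a chance.

4. Load equal amounts of mutant or knockdown material and its matched control, and probe with all four antibodies. This is the step that counts most: look for the band that fades with every one. Confirm the depletion yourself, since insertion lines can still make full-length transcript.

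5. If you have no clean mutant, add a species whose protein differs within one immunogen. The candidate should be missing with that antibody yet visible with one against a conserved region. Enrich a scarce target first, using phosphate-affinity beads if it is phosphorylated, or a blank lane tells you little.

Quantify the band that tracks depletion, is seen from both ends and agrees with the untagged product. If it is a doublet, mass spectrometry of each purified band can test for phosphorylation. Bands unmoved by good depletion are probably nonspecific.

The evidence behind this advice is narrow and mostly from mouse, so let your controls decide. Being faint and low doesn't make a band real. Until then, report sizes only.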